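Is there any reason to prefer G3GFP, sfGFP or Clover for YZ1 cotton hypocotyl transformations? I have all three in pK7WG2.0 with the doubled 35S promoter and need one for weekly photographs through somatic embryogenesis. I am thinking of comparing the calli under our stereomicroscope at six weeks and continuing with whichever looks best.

Most people would start with that callus comparison, but all three will look good and you will miss the difference that matters. Four months after transformation, G3GFP embryos are pale, whereas sfGFP and Clover embryos still shine. The promoter therefore works at that stage. Whether the protein variant or silencing in certain lines is responsible remains unsettled. Should you try some other green protein, judge it in embryos from multiple independent transformants. For your photo series, take sfGFP or Clover and carry several lines forward.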